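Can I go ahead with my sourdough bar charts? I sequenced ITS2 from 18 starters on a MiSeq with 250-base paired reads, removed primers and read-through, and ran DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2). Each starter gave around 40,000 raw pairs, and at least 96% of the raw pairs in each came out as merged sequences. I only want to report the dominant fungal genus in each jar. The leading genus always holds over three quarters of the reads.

Best answer: Yes, go ahead. ITS2 profiles can mislead when read quality collapses partway along the reads of particular fungi. Those pairs fail filtering or merging, so even a dominant genus can disappear unless you trim each read with a sliding quality window first. That would show up as a large loss between raw and merged counts, however, and you kept at least 96% in every starter. The missing 4% could not overturn your leading genus. Keep your settings, remove chimeras, assign taxonomy and plot the read proportions as usual.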